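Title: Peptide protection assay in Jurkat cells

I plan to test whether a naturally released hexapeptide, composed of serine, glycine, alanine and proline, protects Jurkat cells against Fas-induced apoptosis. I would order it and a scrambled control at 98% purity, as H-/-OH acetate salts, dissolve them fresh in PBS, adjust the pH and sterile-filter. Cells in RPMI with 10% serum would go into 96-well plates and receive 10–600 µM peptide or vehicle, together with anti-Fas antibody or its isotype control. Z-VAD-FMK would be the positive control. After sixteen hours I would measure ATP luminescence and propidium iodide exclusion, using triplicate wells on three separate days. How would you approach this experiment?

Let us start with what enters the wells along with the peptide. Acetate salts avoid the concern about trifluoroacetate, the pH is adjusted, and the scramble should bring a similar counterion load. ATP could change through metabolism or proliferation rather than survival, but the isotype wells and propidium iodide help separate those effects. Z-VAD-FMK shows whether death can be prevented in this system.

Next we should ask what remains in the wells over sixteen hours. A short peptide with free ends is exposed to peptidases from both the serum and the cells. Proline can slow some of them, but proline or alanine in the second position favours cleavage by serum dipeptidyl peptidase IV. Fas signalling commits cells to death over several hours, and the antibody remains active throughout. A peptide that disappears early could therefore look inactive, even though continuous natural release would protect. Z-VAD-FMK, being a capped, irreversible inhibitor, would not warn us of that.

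Does that possibility justify changing a first experiment? The peptide is fresh, arrives together with the antibody and spans a sixtyfold dose range, so it is present when signalling begins. Degradation would limit how broadly we read a negative result, but would not undo an observed rescue. Free ends are also what a naturally released fragment normally carries, and capping them would test a different molecule.

We should also ask whether hundreds of micromolar of uncapped peptide could harm the cells and conceal protection. That is a real concern for peptides with terminal cysteines, possibly because their thiols oxidize in medium and generate peroxide, as free cysteine does. This one contains only serine, glycine, alanine and proline, so it has no thiol to oxidize and no disulfide to reduce. The wells with peptide and isotype antibody will in any case show unexpected toxicity at each dose.

I would go ahead as planned, with the H-/-OH acetate salts at 10–600 µM. A dose-dependent improvement in both ATP and propidium iodide exclusion, beyond that of the scramble, would support protection, while a flat response would mean no protection under these conditions at sixteen hours.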